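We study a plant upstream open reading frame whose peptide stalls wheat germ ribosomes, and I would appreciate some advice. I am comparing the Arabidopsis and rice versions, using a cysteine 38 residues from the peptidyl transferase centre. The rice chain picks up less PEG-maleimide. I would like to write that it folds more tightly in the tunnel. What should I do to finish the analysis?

A chain shifts when bulky PEG reaches its cysteine, which depends both on emergence from the tunnel and on how well that construct labels once exposed. Rice could therefore label less while being more extended.

Scan both peptides with single cysteines from 45 inward to about 20, in five-residue steps. Normalise each shifted fraction to that peptide's own outer plateau, and find where it falls below half. Call rice more compact only if its protection reaches further out. Bacterial boundaries may not transfer, so include compact and extended references in wheat germ, widening the scan until both ends level off.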